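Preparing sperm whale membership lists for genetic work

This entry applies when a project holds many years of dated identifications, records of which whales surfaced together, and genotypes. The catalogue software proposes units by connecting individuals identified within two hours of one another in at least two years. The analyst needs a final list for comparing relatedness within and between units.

1. Treat proposed units as provisional, because permanent links can bind largely separate families through multiple bridges.
2. Compute yearly half-weight indices (twice the days clustered together, over both whales' summed sighting days), because pooling hides change.
3. Flag modularity above roughly 0.3, which suggests subsets. Use well-observed years, since sparse ones can conceal them.
4. Count subsets' days together and apart annually. Keep steadily merging units separate and date the merger, since lumping can dilute relatedness. Label fluctuating subsets within one unit.
5. Analyse both groupings, because evidence for distinguishing these cases is limited.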